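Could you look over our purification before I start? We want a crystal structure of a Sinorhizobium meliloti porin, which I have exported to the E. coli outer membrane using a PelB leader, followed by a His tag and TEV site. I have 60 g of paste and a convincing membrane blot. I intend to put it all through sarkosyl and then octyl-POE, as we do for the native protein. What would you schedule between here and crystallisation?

Hold back most of the batch until you know whether sarkosyl costs you the protein. Native-host procedures don't always transfer. In E. coli, the wash can leave a porin stuck in the pellet, beyond the reach of detergents that extract it from untreated membranes. You could easily mistake that for misfolding.

Begin with paired small portions of total membranes, one of each pair pretreated with sarkosyl. Give the pairs 1% octyl-POE, 1% SB3-14 or 5% Elugent. Ultracentrifuge, then blot equivalent shares of every pellet and supernatant, remembering the wash. Run a trial TEV digest in each detergent too, since SB3-14 may solubilise your porin but prevent cleavage.

If your usual route recovers plenty, stay with it. Many porins behave well, and this warning rests on little evidence, with no known sarkosyl threshold. If direct Elugent extraction does better, use this starting schedule.

On day one, homogenise total membranes in 20 mM Tris-HCl pH 8.0 and 150 mM NaCl containing 5% (v/v) Elugent and EDTA-free protease inhibitors. Leave them rotating overnight at 4 °C.

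On day two, clarify at 100,000 × g for one hour. Dilute the supernatant fourfold, bringing Elugent to 1.25%, and circulate it through nickel resin overnight at 4 °C.

On day three, wash in buffer with 0.25% Elugent and 30 mM imidazole, and elute by increasing imidazole to 250 mM. Add His-tagged TEV and dialyse to 10 mM imidazole overnight at room temperature.

On day four, repeat the nickel pass and keep what flows through. Gel filter into 0.45% (w/v) C8E4, replacing the Elugent mixture with a defined detergent. By now, chromatography should have removed the inner membrane proteins.

Before setting drops, assess folding from the oligomeric state on that column and the gel migration of boiled and unheated aliquots.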